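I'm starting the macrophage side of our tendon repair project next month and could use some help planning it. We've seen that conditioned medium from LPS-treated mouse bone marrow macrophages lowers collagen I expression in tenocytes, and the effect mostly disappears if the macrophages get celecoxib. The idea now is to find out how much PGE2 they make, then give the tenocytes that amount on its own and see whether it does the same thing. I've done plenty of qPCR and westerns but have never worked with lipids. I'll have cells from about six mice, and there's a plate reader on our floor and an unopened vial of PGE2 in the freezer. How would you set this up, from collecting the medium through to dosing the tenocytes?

I'd have a lipidomics facility measure PGE2 by LC-MS/MS, then test a dose range around that value. ELISAs can overread in activated macrophage medium, probably by detecting related prostanoids, so you could overdose the tenocytes. Not every kit does, so check yours on paired aliquots.

1. Keep the six mice as separate replicates. Plate about 500,000 macrophages per mL and treat with vehicle, LPS, or LPS plus celecoxib. Keep your established conditions, or start with 100 ng/mL LPS for 24 hours and 1 µM celecoxib added 30 minutes earlier. Incubate cell-free medium too.

2. Spin the medium cold at 500 g for five minutes, snap-freeze single-use aliquots in polypropylene and store at -80 °C. Use the same batches for measuring and dosing. Send 1 mL aliquots, asking the facility to add 2 to 3 ng PGE2-d4 before extraction to correct for losses, and to separate PGE2 from PGD2, which has the same mass.

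3. For ELISA, check that your reader covers the kit's wavelength, usually 405 to 420 or 450 nm. Pilot 1:10, 1:50 and 1:250 dilutions against standards in matched medium, then run duplicates at a dilution that falls mid-curve. Less colour means more PGE2. Neither linear dilution nor signal loss with celecoxib proves specificity.

4. Dissolve the PGE2, if solid, in ethanol or DMSO at 10 mM and store aliquots at -80 °C. Dilute into medium just before use, keeping solvent equal and at most 0.1%. Assay a dilution to check the stock.

5. Give tenocytes 0.1, 0.3, 1, 3 and 10 times the LC-MS/MS level, allowing for any dilution of your conditioned medium. For conversion, 1 ng/mL is about 2.8 nM. With only an ELISA value, titrate down from it in threefold steps across a hundredfold range, without claiming a matched dose. Run the series in both plain medium and medium from celecoxib-treated, LPS-stimulated macrophages, alongside the original conditioned medium.

6. Include vehicle, LPS-only and celecoxib-only controls, since both agents carry over and tenocytes can make their own PGE2. Read Col1a1 at your usual time point.

If PGE2 works in plain medium near the LC-MS/MS dose, it is sufficient. If it works only in the celecoxib medium, it needs another factor there. If neither works, consider other prostanoids. EP2 and EP4 antagonists on the tenocytes will test whether PGE2 signalling is required.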